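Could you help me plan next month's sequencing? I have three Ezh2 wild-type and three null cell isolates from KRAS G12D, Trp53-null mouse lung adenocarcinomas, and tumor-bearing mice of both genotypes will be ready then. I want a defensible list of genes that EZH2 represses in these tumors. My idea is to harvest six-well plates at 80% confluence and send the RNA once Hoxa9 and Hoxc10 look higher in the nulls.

Plates and a Hox check are where most people would begin, but they would give you false reassurance. Ezh2 loss lifts Hox expression in monolayers of these cells, while tumoroids and tumors keep it off. Many broader signatures even reverse direction.

Put your six isolates into tumoroid culture instead. Seed about 5000 cells per 24-well permeable insert in equal parts supplemented DMEM/F-12 and growth factor-reduced Matrigel. Change the 500 µL of medium underneath every other day for 10–14 days, and verify excision by PCR. Use the mice to collect freshly sorted tumor cells.

Test null against wild-type within each material, and retain genes passing a log fold change above 0.5 and an FDR below 0.05 in both. A handful is normal. Narrow these to genes losing at least half their H3K27me3 in spike-in-normalized ChIP, then validate them by adding back wild-type or catalytically inactive EZH2.

For next month, book sequencing for the tumoroids and sorted cells, and replace your Hox primers with primers for Foxp2, which rises in plates, tumoroids and tumors alike.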